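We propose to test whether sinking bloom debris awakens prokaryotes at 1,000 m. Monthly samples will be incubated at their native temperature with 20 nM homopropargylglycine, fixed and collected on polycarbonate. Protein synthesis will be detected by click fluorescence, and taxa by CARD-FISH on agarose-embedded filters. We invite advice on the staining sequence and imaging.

Warming during incubation is the obvious objection, but your temperature control answers it. I am more concerned that a support may be present when the label is added. Large surfaces collect solutes through many feeble attractions. Beads used to hold vesicles during RNA loading, for example, adsorb enough RNA to obscure real uptake.

Your agarose may likewise keep dye. Embedding before clicking roughly doubles background, so faint cells would be scored inactive and a modest awakening could be missed.

Please specify clicking unembedded wedges for 30 minutes with 5–10 µM picolyl azide. That reagent matters independently, because standard azide detects only about half as many cells. Wash three times, then embed in 0.1% agarose and hybridise, piloting the combination for cell and signal loss. Finally, transfer cells to slides coated with 3% gelatine, where background is about threefold lower than on the membrane.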